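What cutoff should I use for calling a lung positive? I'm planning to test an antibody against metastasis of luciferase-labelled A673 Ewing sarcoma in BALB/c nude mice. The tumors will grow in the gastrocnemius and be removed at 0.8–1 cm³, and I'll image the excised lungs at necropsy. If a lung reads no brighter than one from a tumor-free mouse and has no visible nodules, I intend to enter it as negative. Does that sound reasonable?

A cutoff won't make that entry safe. In BALB/c nudes with resected intramuscular A673 tumors, the lung metastases are microscopic and escape both the imager and the eye. About one untreated mouse in two carries them, so your rule could erase a real benefit of the antibody. Athymic nudes are different: their A673 metastases are bigger and do light up in excised lungs.

Score your lungs on hematoxylin and eosin sections, whatever their brightness. Labs don't all get the same result here, so before the main experiment, verify that your cells are luminescent, then image and section the lungs of ten or so untreated mice.

- If a glowing lung has negative sections, or all sections are negative, cut more. If neither readout ever finds anything, rethink the model.
- If the readouts match and several lungs are positive, you can keep imaging, with spot checks of dark lungs from both arms.
- If dark lungs hold metastases, stain the lesions for luciferase to see whether they have lost the label, and run the antibody experiment with sections as its endpoint.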